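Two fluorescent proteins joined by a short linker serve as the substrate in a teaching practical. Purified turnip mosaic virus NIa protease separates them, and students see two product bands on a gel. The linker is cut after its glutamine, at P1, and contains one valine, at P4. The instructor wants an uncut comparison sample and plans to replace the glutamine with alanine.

Cleavage is favored by valine at P4 and a small residue at P1′, just after the cut. An alanine placed at P1 therefore offers a possible P1′ for cutting one residue earlier. That cut would draw its P4 from the old P5, so the risk arises when P5 is valine, in which case both P2 and P1 should become alanine.

This linker's sole valine is at P4, leaving every shifted register without that anchor. Make the planned single substitution, digest it beside the original, and confirm that product bands are absent.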